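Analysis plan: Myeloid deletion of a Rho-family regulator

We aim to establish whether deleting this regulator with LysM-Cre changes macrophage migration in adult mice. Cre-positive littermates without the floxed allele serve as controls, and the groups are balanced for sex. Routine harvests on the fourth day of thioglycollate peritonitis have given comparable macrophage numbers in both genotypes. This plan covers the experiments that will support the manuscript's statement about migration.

Accumulation will be a secondary endpoint, because reduced entry and reduced exit could offset each other completely. Evidence for that mechanism is limited, so two more direct endpoints will decide the question.

The first is four-hour retention. After verifying that our lipopolysaccharide (LPS) clearly depletes control lavages, we will randomly assign each genotype to intraperitoneal LPS (1.25 µg in 250 µL) or PBS on day 4. Live macrophages will be counted four hours afterward. We will fit log(count) ~ genotype × treatment. The exponentiated interaction, Q, is the mutant LPS/PBS ratio relative to the control ratio, and Q above 1 suggests defective departure.

The second is transwell migration, measured even if every lavage comparison looks normal. Macrophages never given LPS will cross 5 µm pores for 18 hours toward medium or 10 ng/mL MCP-1. Each condition gets its own genotype comparison, without baseline normalization.

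We will claim a change when Q's interval excludes 1 with transwell agreement. Normality requires both endpoints' intervals to satisfy preregistered equivalence margins. Remaining outcomes will be labeled inconclusive or assay-specific.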